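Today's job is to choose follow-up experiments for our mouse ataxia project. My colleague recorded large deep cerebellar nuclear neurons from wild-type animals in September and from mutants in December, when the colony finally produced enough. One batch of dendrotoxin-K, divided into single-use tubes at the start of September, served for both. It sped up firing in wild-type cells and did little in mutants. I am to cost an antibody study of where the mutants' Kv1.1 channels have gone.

Before I order antibodies, I notice that genotype and stock age changed together. The mutants received three-month-old toxin, and frozen dendrotoxin can lose activity over weeks, single-use tubes included. That alone could mimic missing channels, and adding mutants with the same stock would preserve the bias.

My first request will be to try a remaining tube on wild-type nuclear neurons on that rig. A normal response would support December's data. No response would leave them inconclusive, since I could not tell when the activity disappeared. We would then dissolve a new vial, interleave the genotypes, and finish within about four weeks. No decay curve backs that deadline, so the wild-type responses will be our real assurance.

I expect working toxin to drop threshold by just 1.5 to 4 mV. With synaptic blockers present, we will measure free firing first, then inject current to recover the original interspike voltage so that sodium channel inactivation does not disguise the drop. Threshold will come from the 10 V/s crossing on averages of 50 or more peak-aligned spikes.

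The staining can wait until the genotype difference holds up.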